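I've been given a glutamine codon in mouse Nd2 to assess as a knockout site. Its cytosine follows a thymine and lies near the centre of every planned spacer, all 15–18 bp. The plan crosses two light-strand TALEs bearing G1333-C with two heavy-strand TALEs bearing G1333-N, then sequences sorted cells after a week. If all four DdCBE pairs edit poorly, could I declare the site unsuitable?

An unfavourable sequence context is the obvious suspect, but the preceding thymine is what this deaminase prefers. I'm more bothered that my four attempts all distribute the enzyme's halves in the same way. If that distribution sets which side of a substrate is accessible, probably through how the rebuilt enzyme faces it, four failures could have a single explanation.

A glutamine stop is made on the coding strand, which for Nd2 is the light strand. Every pair has G1333-C on the TALE recognising that strand, the weaker arrangement for a central target. Poor results wouldn't condemn the site, and I might throw away a good one.

The C-terminal half needs to go opposite the cytosine, so I'll fuse it to the heavy-strand TALEs and put G1333-N on the light-strand ones. I'll confirm the advantage with one reciprocal pair, then judge the site on all four pairings in the better orientation, with whole mitochondrial sequencing. Nor will I reject an active pair just for being imprecise. I'll first lower its expression with a 3′ ribozyme, T2A or both, and see whether useful editing survives with off-target changes near background.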